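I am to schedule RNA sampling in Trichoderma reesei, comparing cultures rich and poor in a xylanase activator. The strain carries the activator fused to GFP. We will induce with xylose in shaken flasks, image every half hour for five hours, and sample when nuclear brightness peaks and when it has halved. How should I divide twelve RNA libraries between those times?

Before dividing anything, I notice that both times are defined by a marker that need not stay attached to what I care about. Once a durable marker comes loose, it gets credited to whatever place it occupies. Immunologists meet this when they trap single cells in tiny cups to catch their antibody: stray antibody sticks to other cups, and idle cells score as producers.

My falsely occupied cup would be a nucleus holding only GFP. The halving of brightness could come well after the halving of activator. Even my "rich" sample might be depleted, and I would wrongly decide that the amount hardly affects transcription. Extra replicates would only repeat that mistake.

GFP can survive the factor's degradation, and in this fungus apparently remains in the nucleus, so a dark cytoplasm won't reassure me. I'll run a pilot first, freezing mycelium at each imaging time and extracting cold with protease inhibitors. An anti-GFP Western, equally loaded, will separate the fusion from 27 kDa free GFP. I'll choose high and low times from the full-length band, assign six independent cultures to each, and blot a portion of every harvest.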